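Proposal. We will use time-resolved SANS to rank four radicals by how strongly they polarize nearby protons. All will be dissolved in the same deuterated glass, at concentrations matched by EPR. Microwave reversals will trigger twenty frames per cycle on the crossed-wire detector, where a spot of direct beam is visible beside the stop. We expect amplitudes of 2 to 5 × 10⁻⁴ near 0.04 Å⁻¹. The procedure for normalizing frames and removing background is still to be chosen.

Review. Unequal radical content would usually be the first criticism of a ranking, but the EPR matching answers it.

More serious is that small amplitudes are being read in synchrony with the acquisition. An instrumental oscillation on that cycle outlives subtraction of the mean. Even if it is common to all samples, it can strengthen one and weaken another, depending on their phases.

Crossed-wire pixels can oscillate by roughly 7 × 10⁻⁴, with row-dependent phase, probably because of the readout. The direct spot would pass this along its wires into your Q range, and could reorder the radicals.

Please minimize that spot and rule it out for normalization, since its apparent transmission changes may be the detector's. Specify a matched solvent blank, with the same microwave cycle, trigger, framing, geometry and beamstop, and comparable statistics. Place all runs on a common scale and remove their cycle means. Subtract the blank's cosine and sine coefficients from each sample's at every Q, and only then calculate the amplitudes for ranking.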